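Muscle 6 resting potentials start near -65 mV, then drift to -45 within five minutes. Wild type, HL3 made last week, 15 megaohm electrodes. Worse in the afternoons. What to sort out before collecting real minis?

I would suspect the saline and bath temperature first. HL3 is bicarbonate buffered and drifts alkaline as it stands, and a bottle left out beside a warming rig would explain the afternoons. Make it fresh, adjust to pH 7.2, keep it refrigerated, and bring out small portions as needed. Hold the bath near 20 to 22°C, turn the lamp down, and perfuse or exchange the saline every few minutes.

Next, separate real depolarization from electrical drift by withdrawing the electrode after a bad recording. It should read within a few millivolts of zero. If it reads near +20 mV, rechloride both wires and replace the bath ground or agar bridge.

If the zero holds, follow input resistance with small hyperpolarizing pulses and impale a neighboring muscle. If the neighbor is healthy, your impalement is leaking, so check for manipulator creep, vibration and muscle movement, and cut the nerves. Your 15 megaohm electrodes are fine. If every fiber is depolarized despite fresh, cool saline, stretch the fillet less and dissect in cold, low-calcium HL3 without touching muscle 6.

Before collecting minis, aim for ten minutes at -60 mV or more negative, with under 5 mV of drift and input resistance of at least 5 megaohms. Interleave genotypes through the day so that any remaining afternoon effect cannot bias the comparison.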